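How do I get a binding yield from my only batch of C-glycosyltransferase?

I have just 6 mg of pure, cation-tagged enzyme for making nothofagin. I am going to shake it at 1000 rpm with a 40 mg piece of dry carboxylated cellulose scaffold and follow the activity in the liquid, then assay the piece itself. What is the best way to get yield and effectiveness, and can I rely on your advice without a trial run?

Measure protein as well as activity, both before loading and in the combined supernatant and rinses. In a setup like yours, the leftover enzyme is less active per milligram, so activity alone gives around twice the yield and half the effectiveness that protein gives. Enzyme that stays stable when shaken by itself is no assurance against this.

Each yield is (initial total − remaining total)/initial total. For effectiveness, multiply the milligrams bound by the starting specific activity, then divide the rinsed piece's activity by that product. Keep assay conditions identical, use scaffold-shaken buffer as your protein blank, and make sure nothing has precipitated.

You can rely on those measurements and calculations without a trial, because your enzyme is pure and they show the size of the gap in your actual batch.

Picking the best speed would take a trial. Slower shaking lessens the fall in specific activity, but sparse evidence favors faster shaking for catalyst activity, so you would need to compare activity per gram of scaffold.

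With one batch, keep your planned speed. If specific activity falls, publish both yields, with the activity yield labeled apparent and effectiveness labeled protein-based.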